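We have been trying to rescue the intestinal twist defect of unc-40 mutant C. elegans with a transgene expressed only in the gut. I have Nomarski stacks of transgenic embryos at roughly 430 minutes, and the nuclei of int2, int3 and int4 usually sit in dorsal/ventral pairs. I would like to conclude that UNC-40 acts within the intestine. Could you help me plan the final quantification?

You could end up reporting rescue by a transgene that does nothing. Rotation fails almost universally in unc-40 int3 and int4, yet nuclei can still lie dorsal and ventral inside the unturned cells.

Introduce gut-specific and general membrane reporters in separate colours. Image transgenic embryos, non-transgenic siblings and wild type by confocal microscopy, about every eight minutes from before 340 minutes into the 395–440 minute window.

Reslice across each ring and mark the midlines at the ventral neurons and the hypodermis between the dorsal muscles. Count a ring as turned only when both cell boundaries have shifted the same way round, producing a dorsal and a ventral cell. Your non-transgenic siblings must show the expected severe failure under this rule.

Rest the claim mainly on int3 and int4. Without any rescue, int2 turns about a third of the time, usually backwards, so follow the original right cell and require it to pass dorsally towards the left muscles. Compare each ring with stage-matched wild type, which will itself fall somewhat short of complete rotation.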